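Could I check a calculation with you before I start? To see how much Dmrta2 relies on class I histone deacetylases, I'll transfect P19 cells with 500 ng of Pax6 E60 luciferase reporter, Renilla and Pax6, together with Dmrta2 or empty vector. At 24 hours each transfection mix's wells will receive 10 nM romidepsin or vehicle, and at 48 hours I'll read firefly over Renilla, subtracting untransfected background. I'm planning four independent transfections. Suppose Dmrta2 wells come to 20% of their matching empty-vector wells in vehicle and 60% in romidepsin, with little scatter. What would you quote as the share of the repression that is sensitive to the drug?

Romidepsin inhibits class I deacetylases throughout the cell, so it can shift both firefly and Renilla whether or not Dmrta2 is present. Could a general rise in reporter signal pass for relief of repression? It could if you compared treated Dmrta2 wells with untreated controls, but your 60% is relative to empty-vector wells that also received the drug. If romidepsin simply tripled the ratio everywhere, that factor would cancel and you would still get 20%. The move to 60% therefore reflects weaker repression by Dmrta2.

Now for the arithmetic. Repression is 100 − 20 = 80% in vehicle and 100 − 60 = 40% in romidepsin. The drug removes 40 of the original 80 percentage points, and 40/80 is one half.

I'd quote about 50% of the repression as sensitive to 10 nM romidepsin over that 24-hour treatment, defining repression as the percentage drop from matched empty vector. Calculate it separately for each of your four transfections, and report the mean and spread alongside the 20% and 60% values.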